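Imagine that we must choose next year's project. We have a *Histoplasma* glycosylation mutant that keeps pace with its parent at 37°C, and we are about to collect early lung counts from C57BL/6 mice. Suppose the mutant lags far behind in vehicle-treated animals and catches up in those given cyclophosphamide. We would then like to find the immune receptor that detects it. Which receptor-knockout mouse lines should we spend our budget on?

Choosing a line assumes that immunity is what holds this mutant back, and those counts would not establish that. A mouse warms from about 36.5°C in the daytime to nearly 38°C at night. A glycosylation mutant can look perfect at 37°C and scarcely grow on a plate one degree warmer. And within a day, cyclophosphamide takes about one degree off the mouse.

For the *pmt2* mutant in this model, cooling is the likely reason for rescue, although the drug's broad removal of defenses could also explain it. Knocking down some related enzymes causes similar heat sensitivity, while knocking down others does not, so we must test our own strain.

Our first purchase, then, is agar. We spot dilutions of parent, mutant and complemented strains at 36, 37 and 38°C, using a calibrated probe to hold the medium within about 0.2°C. We run broth curves too, remembering that the defect may look milder there. Since heat also slows the parent, we divide mutant growth rate by parent growth rate, in at least three independent runs. We are looking for a ratio that sinks with warming and is restored by complementation.

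Then we follow core temperature in drug and vehicle groups around the clock, from before infection to harvest. Each group's deficit is its mean log10 parent count minus its mean log10 mutant count. A shrinking deficit tells us only that rescue occurred.

To learn why a heat-sensitive strain recovers, we first try keeping treated mice as warm as controls. Rescue that vanishes favors cooling. Rescue that survives favors immunosuppression or some other action of the drug. We can examine particular cell types by depletion, verifying both their removal and an unchanged temperature.

So we hold the budget for now. Stable relative growth and viability across mouse temperatures would justify the receptor search, but selective failure at 38°C means we make heat tolerance next year's leading question.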